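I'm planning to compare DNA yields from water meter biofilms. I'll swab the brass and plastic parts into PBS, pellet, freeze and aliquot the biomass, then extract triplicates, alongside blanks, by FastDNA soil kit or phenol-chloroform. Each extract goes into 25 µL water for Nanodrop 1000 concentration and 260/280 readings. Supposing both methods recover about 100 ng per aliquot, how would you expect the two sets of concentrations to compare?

Let's start with what the instrument will see. We have 100 ng in 25 µL, or 4 ng/µL, which corresponds to an A260 of 0.08 on a 1 cm basis. The NanoDrop 1000's lower limit is about 2 ng/µL, with scatter of a similar size, so the DNA barely rises above the noise.

Now we ask what else absorbs there. Phenol peaks near 270 nm and absorbs substantially at 260 nm. Roughly 0.1 mM, or 0.001 percent, would match our entire DNA signal. The aqueous phase starts out with thousands of times that concentration, and although chloroform extraction, precipitation and washing remove most of it, enough can easily remain to equal or exceed the DNA. Phenol-chloroform also recovers RNA unless we digest and remove it. The 260/280 ratio won't protect us, because it is unstable at these absorbances and phenol contamination can leave it looking respectable.

The kit has its own background, since silica fines and residual binding reagents can raise the reading. Its washes and lack of phenol make it the likelier of the two to read lower, but it may still overstate 4 ng/µL. Our extraction blanks should reveal reagent background in both methods, though carryover varies too much between tubes for subtraction to recover such a small signal reliably.

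So even with equal recovery, we should expect the phenol-chloroform extracts to read higher and more variably, plausibly by severalfold and into the tens of ng/µL, with their blanks also appearing to contain DNA. That would not demonstrate a better yield. We should compare the methods with a high-sensitivity double-stranded DNA dye assay, such as Qubit or PicoGreen, where 2 µL supplies a comfortable 8 ng, and use the NanoDrop spectra only to look for contamination near 270 and 230 nm.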